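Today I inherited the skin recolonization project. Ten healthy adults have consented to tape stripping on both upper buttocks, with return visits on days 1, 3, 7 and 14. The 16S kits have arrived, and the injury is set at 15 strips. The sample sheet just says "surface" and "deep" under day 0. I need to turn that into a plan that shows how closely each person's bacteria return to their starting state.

My first thought is to call the fresh wound "deep", but 15 strips will probably remove nearly all the bacteria. I would be comparing recovery against contamination, and everyone would look less recovered than they were. My deep reference belongs nearer 10 strips.

Published experience is inconsistent, and my pressure may differ, so I will pilot 0, 5, 10 and 15 strips by qPCR and keep the deepest level that dependably beats the blanks.

Assuming that is 10, I need seven patches of about 2 cm² per person. The left side gets three, at 0, 5 and 10 strips, each sampled straight away with 50 firm strokes of a damp swab. The right gets four, stripped 15 times and left unswabbed until their assigned visits. That way, no swab disturbs a later sample.

I will extract air-exposed swabs alongside and verify that every baseline exceeds them. Then I will plot two weighted UniFrac trajectories per person, against their own surface and deep references, because resemblance to the surface may take over a fortnight to return.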